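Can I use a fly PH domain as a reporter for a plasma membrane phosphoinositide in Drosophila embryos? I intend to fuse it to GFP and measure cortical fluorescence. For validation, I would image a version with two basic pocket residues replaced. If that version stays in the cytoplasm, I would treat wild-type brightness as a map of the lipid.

A cytoplasmic double mutant would show that the intact domain is needed. Your reporter could still be following a protein.

This problem is established for the human TKS5 PX domain in cells overexpressing MT1-MMP. Its R93A substitution leaves most lipid-strip binding but eliminates MT1-MMP association and endosomal recruitment. R42A eliminates strip binding, yet association and most recruitment survive. Combining them hides the difference. Whether your PH domain has a similar split is an open question.

To check, make the two substitutions separately. Test them beside wild type and the double for lipid binding, for co-immunoprecipitation with candidate cortical partners, and for intensity in the segmented cortex at similar expression. Include the full-length protein as well as the domain in the co-immunoprecipitations. The most telling outcome would be a mutant that still binds lipid but leaves the cortex.

Also deplete the lipid acutely and follow the wild-type reporter against a control. If a partner turns up, disrupt it and image again.

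Adopt the reporter if its localisation tracks lipid binding across the mutants and responds to depletion. If a mutant that binds lipid fails to localise, look for a partner before calling the images a lipid map.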